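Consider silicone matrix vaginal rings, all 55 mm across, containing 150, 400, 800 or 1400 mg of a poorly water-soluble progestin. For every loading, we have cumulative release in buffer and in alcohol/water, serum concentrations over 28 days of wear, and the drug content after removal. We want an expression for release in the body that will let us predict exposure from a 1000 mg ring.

Begin by calculating M = L − mean residual for each loading L, and see whether M levels off.

To see why it might, let C be the concentration in vaginal fluid and K the clearance from that fluid. Only about 0.5–0.75 mL is present, so it stores little drug, and sustained release approximately equals removal, KC. Since C is capped by the solubility S, that rate cannot exceed about KS. Loading appears nowhere in this bound. Alcohol/water lifts the restriction, which explains why it can separate rings that deliver alike. Coinciding buffer curves hint at the bound, but only worn rings at two or more loadings confirm it.

Now represent unrestricted release by fitting each sink curve:

P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)).

Samples within eight hours identify the burst P0. The fast pool is A, and mass balance gives B = L − P0 − A.

Wearing the ring leaves these amounts unchanged, so we approximate the restriction by dividing both rates by (1 + γ). Release in the body is then

R(t) = P(t/(1 + γ)).

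We require R(28) = M. If the fitted sink curve reaches M after τ days, it follows that

γ = 28/τ − 1.

On the plateau, M is nearly constant, while heavier loadings reach it sooner in sink medium. Thus τ falls and γ must rise with loading, so no shared factor can work. Calculate all four, fit them against L, perhaps quadratically, and interpolate to 1000 mg. Apply that value to the new ring's sink curve, and never extrapolate.

To obtain exposure, feed the burst and dR/dt into a population pharmacokinetic model with separate absorption rates and log-normal variability on γ. Estimate it from serum concentrations and individual released masses simultaneously.

Saturation remains an inferred explanation with narrow support, and predicted peaks deserve particular caution. Test the model by omitting 800 mg, refitting, and seeking agreement within 10% for its peak and area under the curve. Recalibrate for another drug, polymer or geometry, and expect loading to matter again near depletion.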